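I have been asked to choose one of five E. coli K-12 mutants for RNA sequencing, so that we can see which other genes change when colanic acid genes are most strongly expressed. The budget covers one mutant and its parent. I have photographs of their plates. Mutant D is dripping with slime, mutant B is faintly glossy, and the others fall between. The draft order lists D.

My choice depends on an expression ranking that these photographs cannot supply. Slime can mainly reflect released polymer, so B might express far more while keeping its capsule attached. That is only a possibility, and I will leave the order open. I will run RT-qPCR for *wza* on all five under the sequencing growth conditions, normalize to 16S rRNA and the parent, and choose the highest. Before extracting RNA, I must check for cloudy supernatants. Cells with attached capsule can resist pelleting, and I could pour away the ones we want.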